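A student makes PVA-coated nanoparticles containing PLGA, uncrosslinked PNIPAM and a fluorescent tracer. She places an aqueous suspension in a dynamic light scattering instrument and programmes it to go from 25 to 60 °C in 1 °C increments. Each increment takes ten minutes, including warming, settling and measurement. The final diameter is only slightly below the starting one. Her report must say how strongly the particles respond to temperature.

**1. What was her heating rate, and why does it matter?**

Dividing step size by total step time gives 0.1 °C/min. With uncrosslinked PNIPAM, the speed of crossing the transition helps set the hot size, possibly because rapid heating starts more, smaller globules. Her pace can hide almost the whole response, and extra settling time in water is unlikely to reveal it.

**2. What should she measure next?**

Keeping concentration unchanged, she should take five readings at 25 °C, heat uninterrupted to 60 °C at 10 °C/min or more, wait about 30 seconds and take five stable readings. She should do this three to five times, checking recovery at 25 °C in between. Her stepped run remains useful for locating the transition. Some PVA-poor formulations barely respond even to a jump, but she must try one before concluding that.

**3. What belongs in her report?**

She should give 100 × (1 − hot diameter/cold diameter) from the jumps, with the achieved rate, distribution weighting, medium and time since heating. Timing is especially important if she moves to PBS, where hours of continuing aggregation make prompt readings necessary.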